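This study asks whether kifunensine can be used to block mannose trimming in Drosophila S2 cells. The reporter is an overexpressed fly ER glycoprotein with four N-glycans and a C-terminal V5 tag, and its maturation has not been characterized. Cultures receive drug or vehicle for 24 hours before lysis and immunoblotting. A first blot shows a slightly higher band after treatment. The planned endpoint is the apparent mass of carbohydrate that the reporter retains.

The endpoint will be calculated from the part of the shift that deglycosylation removes. The raw shift is unsuitable because long treatment may also alter the polypeptide. Four glycans keeping one to four mannoses each would gain about 0.6–2.6 kDa, which overlaps the 2–4 kDa of an uncleaved signal sequence. Overexpressed mammalian EDEM1, whose signal sequence is removed slowly, can stay shifted after losing its N-glycans. Evidence beyond that protein is thin, so we will check our reporter directly.

Denatured vehicle and drug lysates will each be split for mock or PNGase F digestion. All four samples will share a gel, with the digests adjacent. Digestion will count as complete when no intermediate bands remain and further enzyme changes nothing.

Glycan contribution ≈ (drug − vehicle mass before digestion) − (drug − vehicle mass after digestion).

If the digests align, we will assign the shift to N-glycans. Otherwise, we will report that mannose alone is insufficient. Signal retention will remain a hypothesis pending carbonate extraction, a detergent solubility control and N-terminal mass spectrometry.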